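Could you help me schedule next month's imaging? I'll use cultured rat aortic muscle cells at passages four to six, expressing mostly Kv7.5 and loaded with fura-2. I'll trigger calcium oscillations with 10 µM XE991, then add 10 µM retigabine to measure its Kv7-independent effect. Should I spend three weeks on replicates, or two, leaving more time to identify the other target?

Both schedules depend on an inhibited condition standing in for complete absence. Suppression usually leaves something behind, and a sensitive system can turn that into a full response. Plant biologists meet this when an inducible auxin-making gene leaks enough to promote growth in their supposedly negative controls.

Your equivalent of that leak is the current XE991 spares, which retigabine then enlarges. Oscillations won't prove full block, since losing part of the current can start them. You would overestimate the Kv7-independent effect, and replication would only make the wrong estimate more precise.

At 10 µM, XE991 leaves roughly half the current through Kv7.5-containing channels, so a doubling restores it. Retigabine can even overshoot baseline, whereas it scarcely revives Kv7.4. Not every lab finds this, so give your first week to checking it. Record current at −20 mV in vehicle, XE991 and both drugs, with Kv7.4-expressing cells for comparison. Then follow voltage alongside calcium at increasing blocker doses. Rescue through Kv7 should repolarize the cells as spiking stops, and fade as block becomes more complete. Book the target search only if retigabine still works once you have shown that almost no Kv7 current remains.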